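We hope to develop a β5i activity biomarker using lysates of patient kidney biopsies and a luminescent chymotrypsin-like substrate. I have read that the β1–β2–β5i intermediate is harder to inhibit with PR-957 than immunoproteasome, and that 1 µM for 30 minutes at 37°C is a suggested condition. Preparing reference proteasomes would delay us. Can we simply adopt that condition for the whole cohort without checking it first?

No, check it first. Purified human β1–β2–β5i 20S does need more PR-957 than immunoproteasome, so a minimal dose might make some biopsy activity look falsely standard. But 1 µM is only a candidate for your assay. It inhibits that intermediate's degradation of oxidized calmodulin only partly, and high doses also hit standard β5. Titrate the purified intermediate and standard proteasome with your luminescent substrate, seeking a dose that blocks one and spares the other. Call the lysate remainder "PR-957-resistant activity", and confirm its source before committing the cohort.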